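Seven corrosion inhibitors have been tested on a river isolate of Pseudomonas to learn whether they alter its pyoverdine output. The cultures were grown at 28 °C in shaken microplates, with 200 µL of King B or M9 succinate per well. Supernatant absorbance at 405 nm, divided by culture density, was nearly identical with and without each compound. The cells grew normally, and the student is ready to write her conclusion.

Consider a simplified model. Let P be the output per cell with ample aeration, C the ceiling imposed by the vessel, and f the fraction of P left by a compound. The observed treated-to-control ratio is

R = min(fP, C) / min(P, C).

If oxygen-poor wells put C below fP, then R = 1 despite inhibition. Replication cannot lift that ceiling, and another medium may meet it too. Only when C reaches P does R equal f.

She must therefore change the vessel. She should retest all seven compounds, at their highest screened doses with normal growth, in 5 mL of M9 succinate per 50 mL flask at 180 rpm, beside matched plates. Each format needs solvent controls, compound-only blanks, and three or more biological replicates sampled at comparable growth phases.

She then estimates R from blank-corrected A405 per unit density. Only confidence intervals excluding meaningful change in both formats support a negative beyond plates.

The supporting evidence is thin, and oxygen's role is unproven. Varying the fill of identical flasks would help test it.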